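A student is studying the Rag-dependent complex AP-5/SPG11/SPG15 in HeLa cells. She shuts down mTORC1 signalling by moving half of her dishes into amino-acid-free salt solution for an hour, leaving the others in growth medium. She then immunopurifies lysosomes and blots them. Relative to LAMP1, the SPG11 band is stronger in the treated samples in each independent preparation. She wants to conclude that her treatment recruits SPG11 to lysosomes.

Question 1. When would it be wrong to expect more lysosomal SPG11 after shutting down mTORC1?

Answer. It would be wrong if fed HeLa cells had received an hour of Torin1 or rapamycin. These compounds leave inhibited mTORC1 stuck on lysosomes, and the complex drops beneath its basal level, perhaps because the kinase obstructs its recruitment.

Question 2. Does that concern apply to these dishes?

Answer. It does not. She withdrew amino acids, which inactivates the Rags and lets mTORC1 leave the membrane. No inhibitor was present to hold it there. More SPG11 is the expected response, and the stronger band can be taken at face value.

Question 3. How should she quantify and state her result?

Answer. She should use standard densitometry on unsaturated bands. For each sample, she divides SPG11 by LAMP1 to correct for lysosome recovery. She then divides the treated value by the matching fed value and reports the average and spread across preparations. Her conclusion is that an hour of starvation increases lysosomal SPG11.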